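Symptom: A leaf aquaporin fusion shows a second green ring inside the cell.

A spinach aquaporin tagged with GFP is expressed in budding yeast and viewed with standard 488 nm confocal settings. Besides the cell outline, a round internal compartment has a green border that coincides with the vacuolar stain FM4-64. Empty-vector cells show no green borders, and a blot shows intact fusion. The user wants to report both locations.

The host is yeast, which has no chloroplasts. In leaf cells, chloroplast autofluorescence can create a false green outline, and an envelope claim must wait for lifetime or spectral identification. Expressing a leaf protein does not bring that background into yeast, so the usual interpretation holds.

Confirm the overlap with sequential scans and line profiles, using singly labeled cells to check bleed-through. Score several independent transformants, then report the fusion at the cell periphery and vacuolar membrane. State that these locations apply to expression in yeast.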